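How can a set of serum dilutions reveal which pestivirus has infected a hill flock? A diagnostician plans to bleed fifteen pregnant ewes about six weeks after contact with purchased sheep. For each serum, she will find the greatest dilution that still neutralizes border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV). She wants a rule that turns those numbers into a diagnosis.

Antibodies usually neutralize the infecting virus and its close relatives best. Write the endpoint titers as B for BDV, V for BVDV, and G1 and G2 for CSFV genotypes 1 and 2. The routine rule selects max(B, V, G1), which assumes that G1 represents all CSFV.

That assumption fails in pregnant ewes about six weeks after experimental infection with one isolate of the CSFV-related Italian ovine pestivirus. G1 is typically in the tens, B is usually a few-fold higher, and G2, measured with subgenotype 2.3, is in the thousands. Thus, generally, G2 ≫ B > G1.

Three consequences follow.

1. Omitting G2 tends to make B the winner. Measure G2 with Diepholz or Catalonia01 in an authorized laboratory, and ideally also O, the titer against the ovine virus.

2. Low G1 does not imply low G2, so every serum needs these measurements in the first round.

3. G2 can equal or exceed O, so their order does not reliably separate the ovine virus from CSFV.

The resulting rule is to suspect a CSFV-related infection whenever max(G2, O) lies well above max(B, V), and to hand that case to the veterinary authority for CSFV exclusion.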